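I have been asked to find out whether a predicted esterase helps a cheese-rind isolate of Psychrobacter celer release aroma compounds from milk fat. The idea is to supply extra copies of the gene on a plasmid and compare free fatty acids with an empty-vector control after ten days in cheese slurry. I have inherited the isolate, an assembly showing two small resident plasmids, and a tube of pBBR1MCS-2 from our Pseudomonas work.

Everything depends on whether this isolate can copy the vector. Success in Pseudomonas does not tell me that, because pBBR1MCS-2 can fail to replicate in Psychrobacter. Conjugation only delivers DNA, so I could spend weeks improving a mating that can never give true transconjugants. The evidence for failure is limited, labs disagree, and the plain vector supports complementation in at least one strain. I will start with a native replicon and check for myself.

1. I will request a shuttle with a Psychrobacter replicon, an E. coli origin, a usable marker and an origin of transfer. My first choice is pPS-BR.

2. Failing that, I will amplify the replication gene, promoter and origin from a Psychrobacter plasmid and insert them into a mobilizable backbone without interrupting its functions. Either way, I must avoid close relatives of my two resident plasmids, which could be incompatible.

3. I will check the insert size. One esterase gene should be undemanding. For a whole pathway I would consider a replicon from a large plasmid, although its advantage is unproven.

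4. Before any esterase cloning, I will mate the empty shuttle and plain pBBR1MCS-2 separately into the cheese isolate and divide transconjugant counts by recipient counts. Success with only the shuttle would implicate replication. If both fail, I will try the donors with a known permissive host, then look into selection, restriction barriers and other replicons.

5. I will purify transconjugants and recover intact vector, taking care to distinguish it from the resident plasmids. After ten days of unselected growth, I will plate without antibiotic and patch onto selective agar. Retention is the number of resistant colonies divided by the number tested. Heavy loss could make an active esterase look irrelevant.

Only then will I clone the gene, using the validated backbone for both the expression strain and its control.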